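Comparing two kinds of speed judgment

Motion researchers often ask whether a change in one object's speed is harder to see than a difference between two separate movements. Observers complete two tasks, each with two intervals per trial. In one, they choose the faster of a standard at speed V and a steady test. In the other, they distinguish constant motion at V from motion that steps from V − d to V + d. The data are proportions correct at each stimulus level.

Correct responses arise from any cue that separates the intervals. Although the step measures 2d, an observer can succeed by comparing start or end speeds, which differ by d. Reporting 2d doubles that observer's apparent threshold, and dividing by V − d enlarges it again.

Therefore, fit the change task against (v_end − V)/V, which equals d/V. Fit ordinary discrimination against Δ/V, where Δ is test speed minus V. Take both thresholds at one accuracy level and estimate d/Δ with a confidence interval. Give the full step separately, clearly labelled.

If each speed estimate carries independent Gaussian noise σ, ordinary discrimination has d′ = Δ/(√2σ). Comparing end speeds has d′ = d/(√2σ), predicting a ratio of 1. Comparing within-interval changes has d′ = d/σ, predicting 0.71, so even this better strategy needs a full step of 1.41Δ. Only a ratio reliably above 1 points to a cost beyond scoring.

Evidence on which strategy people use is modest. To isolate perception of the step itself, vary base speed between intervals enough to make start and end comparisons useless.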